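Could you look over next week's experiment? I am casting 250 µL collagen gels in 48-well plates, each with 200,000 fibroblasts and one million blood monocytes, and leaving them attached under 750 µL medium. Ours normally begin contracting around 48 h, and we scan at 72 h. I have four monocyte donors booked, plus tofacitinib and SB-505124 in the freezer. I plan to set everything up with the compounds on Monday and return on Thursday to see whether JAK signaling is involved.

Add a Tuesday visit, and make gels first treated that day your main JAK test. Monday's tofacitinib can leave contraction untouched even when the same dose at 24 h would block most of it.

On Monday, cast without drug, allow 1 h at 37°C and add medium. Assign vehicle, early and delayed triplicates per donor. Give early wells 10 µL of 100 µM tofacitinib, about 1 µM final, and the other two arms vehicle. Include fibroblast-only gels and a 5 µM SB-505124 control, which does need Monday dosing.

On Tuesday, check that vehicle gels have not shrunk. Dose the delayed wells and give the others vehicle, without changing the medium, so secreted factors remain. A twice-dosed arm helps separate fading drug from early exposure effects, but cannot replace the drug-free first day.

Scan daily. On Thursday, calculate 100 × (uncontracted area − final area) / uncontracted area and compare paired donor means against vehicle. If nothing changes, check phospho-STAT3 suppression in spare gels and try other times, since support for exactly 24 h is thin.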